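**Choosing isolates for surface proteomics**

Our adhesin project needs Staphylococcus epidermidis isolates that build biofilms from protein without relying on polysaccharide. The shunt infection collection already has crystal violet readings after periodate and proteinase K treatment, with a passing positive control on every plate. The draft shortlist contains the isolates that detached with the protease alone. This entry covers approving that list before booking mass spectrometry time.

The shortlist may include mixed biofilms. Periodate can spare a film that needs poly-N-acetylglucosamine (PNAG), probably because it leaves the backbone uncut, and this can happen while the positive control detaches.

1. Grow replicate wells under the conditions planned for proteomics, since matrix composition changes with growth conditions. Include known PNAG-dependent and PNAG-independent strains. Set aside films near background, whose removal cannot be measured.
2. **Wash, then apply dispersin B at 20 µg/ml for 30 minutes at 30°C.** This is the deciding step, because the enzyme cleaves PNAG directly.
3. Give parallel wells proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C. This confirms a need for protein, which can coexist with a need for PNAG.
4. Give further wells 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5, for two hours at 37°C. Labs disagree about periodate resistance, and some never see it. Blot-positive films that survive here but detach in step 2 show that it affects us.
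5. Stain with crystal violet and compute percentage removal as 100 × (1 − treated/control) after subtracting blanks. Use each reagent's own buffer as its control, because soaking alone can loosen cells. Call sensitivity against replicate variation and the reference strains.
6. Boil equal cell amounts in 0.5 M EDTA for five minutes, digest the supernatant with proteinase K, and dot blot with anti-PNAG antibody. Carrying the ica genes does not prove production.
7. Approve isolates that are protease-sensitive, dispersin-resistant and blot-negative. If periodate removes one, flag a possible other carbohydrate.
8. Drop isolates removed by both enzymes (mixed) or by dispersin B only (PNAG-dependent). Hold protease-only isolates with positive blots in reserve, since their PNAG has no demonstrated structural role. Films resisting everything stay unresolved.

If neither dispersin B nor antibody is available, postpone approval and enter "protein contributes; PNAG undetermined, possibly mixed".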